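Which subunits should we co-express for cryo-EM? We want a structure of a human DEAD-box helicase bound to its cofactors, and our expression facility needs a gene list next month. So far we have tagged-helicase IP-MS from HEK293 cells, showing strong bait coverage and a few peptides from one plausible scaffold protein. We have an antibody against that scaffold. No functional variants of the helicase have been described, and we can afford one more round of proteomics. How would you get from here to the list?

The usual move is to copy Vasa's motif II E→Q trapping mutation and repeat the IP, but that can lose the very subunits you need. In some helicases the mutant barely hydrolyzes ATP and still clamps RNA, yet binds a partner more weakly than wild type does. You could spend months expressing an incomplete complex.

Let the complexes assemble normally in cells, then try to arrest them during extraction.

1. Express full-length wild-type bait, with a tag-only control.
2. Lyse in 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors. Leave out magnesium and ATP. Chelation blocks hydrolysis and may therefore prevent release. Make sure your beads tolerate the reductant.
3. In parallel, make one lysate with 5 mM magnesium acetate replacing EDTA, and another with magnesium plus ATP or AMP-PNP. Nucleotide is essential for some interactions and disrupts others.
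4. Incubate with beads for one hour at 4°C. Wash each sample three times in its lysis buffer.
5. Blot for the scaffold, calculate scaffold signal divided by bait signal, and find the buffer with the best enrichment over the control. If the scaffold proves a false lead, compare bait-specific bands by silver staining. A mutant earns a place only by outperforming wild type here.
6. Spend your proteomics round on samples both with and without nucleotide. Keep the lists separate, since they may describe different complexes.
7. Validate hits by reciprocal IP of endogenous proteins and pull-downs with purified helicase. A longer list is not necessarily a more specific one.

Send the facility the confirmed partners, grouped by the condition that retains them. EDTA's benefit and the mutant's drawback both rest on narrow evidence, so do not skip the pilot blot. Avoid chelation if your assembly needs divalent metals, as ribosomes do, and restore magnesium for activity assays.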